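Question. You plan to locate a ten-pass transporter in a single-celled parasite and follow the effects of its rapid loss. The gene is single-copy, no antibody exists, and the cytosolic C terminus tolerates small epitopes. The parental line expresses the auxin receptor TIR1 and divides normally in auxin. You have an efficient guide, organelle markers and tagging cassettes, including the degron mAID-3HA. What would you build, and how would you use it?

Model answer. Auxin toxicity is the obvious concern, but the parental line divides normally in it.

The harder problem is that everything will be learned from a modified protein. An attachment can obstruct the contacts that deliver a molecule or let it work, and its effects are then credited to the molecule itself. In frog egg cells, for example, a tag joined directly to a light-driven pump can abolish its current, possibly by hindering surface delivery, so a good pump looks dead.

Here the degron needed for rapid loss adds about 11 kDa with its epitopes. If it holds the transporter early in the secretory pathway, we could mistake a stop on the route for the destination.

Evidence from one transporter shows that mAID-3HA can leave most of the protein in the wrong compartment while cells grow normally, even at a terminus that accepts small tags. I would therefore make two endogenous knock-ins, 3HA alone and mAID-3HA, with the same guide, homology arms, linker, untranslated region and parent. I would assign location from the 3HA line across the cell cycle, then compare the untreated degron line using endoplasmic reticulum and Golgi markers. If misplaced, it can still serve for depletion, provided that it behaves normally untreated, degrades efficiently and is rescued by a degron-free copy. I would confirm its phenotype by an independent knockdown.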